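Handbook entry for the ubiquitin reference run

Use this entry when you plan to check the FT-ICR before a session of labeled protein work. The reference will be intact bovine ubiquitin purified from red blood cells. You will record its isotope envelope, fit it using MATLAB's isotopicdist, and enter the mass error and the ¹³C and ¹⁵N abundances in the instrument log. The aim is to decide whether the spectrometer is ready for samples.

Use isotopicdist as usual. Its large mass errors arise when abundances are edited to approach 100% ¹³C and ¹⁵N. Ubiquitin from blood has natural isotope abundances, where the function appears to perform properly, so this run needs no replacement software.

1. Calibrate to 1 ppm with a separate standard, so that ubiquitin provides an independent test.
2. Acquire a strong, resolved envelope without overfilling the cell, because noise distorts intensities and excess ions shift masses.
3. Simulate the ubiquitin formula and match peaks within 1 ppm. Looser matching allows carbon and nitrogen abundances to compensate for each other.
4. Step both abundances by 0.1 percentage point and minimize the root-mean-square intensity error. Expect about 1.1% ¹³C and 0.4% ¹⁵N, give or take roughly 0.1 and 0.2 percentage point respectively, which is the accuracy of this fit.
5. If the masses disagree, examine the calibration and the reference solution, since those are the likely sources for unlabeled material.

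When masses and abundances agree, log the values and release the instrument.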